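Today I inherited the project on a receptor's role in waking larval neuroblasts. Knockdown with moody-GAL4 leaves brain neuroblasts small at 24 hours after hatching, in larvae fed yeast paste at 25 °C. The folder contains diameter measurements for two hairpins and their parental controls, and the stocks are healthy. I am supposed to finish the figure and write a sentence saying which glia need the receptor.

I am tempted to write "subperineurial glia," but that only repeats the driver's reputation. At this stage I should expect it to reach most of those cells and almost half of neuropil glia, roughly 15 extra cells per hemisphere. Both hairpins would act there too. Those estimates rest on limited evidence from cell position, so I need my own counts.

I will cross the driver to UAS-histone-RFP, keep the same food, temperature and age, and stain for Repo. In whole hemispheres, with the RFP channel hidden, I will assign each glial nucleus to the surface, cortex or neuropil border, expecting about 100 altogether. Then I will reveal RFP and calculate the fraction of each subtype labeled, plus the fraction of all labeled nuclei that are subperineurial.

If the expected pattern holds, my sentence will read, "The receptor is required in moody-GAL4-expressing cells, which here include subperineurial glia and some neuropil glia." To name subperineurial glia specifically, I need the phenotype to persist when a verified GAL80 line protects neuropil glia.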